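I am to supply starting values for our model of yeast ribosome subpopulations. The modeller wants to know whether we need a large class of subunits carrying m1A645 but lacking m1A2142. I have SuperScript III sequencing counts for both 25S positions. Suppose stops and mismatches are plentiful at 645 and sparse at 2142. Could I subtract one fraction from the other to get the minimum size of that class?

A quick subtraction could invent a whole class of ribosomes. These positions give very different SuperScript III signals at equal methylation, with 645 reading about right and 2142 reading low. I would be handing the modeller a detection gap as though it were biology.

What can I extract? For each position, I can total the stopped and mismatched reads and divide by everything that reaches it. I will begin with those fractions as plausible lower bounds. Subtracting two lower bounds does not give a minimum difference, since the true value at 2142 could sit far above its bound.

Before claiming an excess at 645, I need site-specific occupancy. That means purified 25S from each single methyltransferase knockout, so that only one m1A site contributes to each nucleoside digest. I would run liquid chromatography–mass spectrometry with an isotope-labelled standard, sequence the same preparations, and compare the two between-site ratios. Disagreement outside measurement error would show unequal detection.

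For now, I will send two lower bounds and leave the class size as a free parameter.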